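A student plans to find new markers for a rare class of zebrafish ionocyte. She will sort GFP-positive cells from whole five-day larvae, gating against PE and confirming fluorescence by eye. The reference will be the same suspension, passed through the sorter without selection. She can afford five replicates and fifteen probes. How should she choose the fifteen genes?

Most readers will think first of handling stress, but both samples undergo the same handling, so it should mostly drop out.

The weaker point is that a single visible property stands for identity among all the tissues of an animal. Such properties are seldom unique, and whatever shares one is absorbed into the intended class. Pink colour, for example, usually identifies a legume nodule containing bacteria, but chickpeas given cytokinin can grow pink nodule-like structures with no symbionts, inflating the count.

Here the extra members are probably digestive cells that autofluoresce or weakly express the reporter. If they supplied 4% of sorted RNA and 0.2% of the reference, their most abundant exclusive transcripts would approach twentyfold enrichment, while background would compress modest ionocyte transcripts towards one. Taking the top fifteen could waste every probe.

In whole-larva comparisons, pancreatic enzymes can lead both genuine markers and stress genes, and gating and microscopy give no assurance against it. She should first label the leading genes by tissue of origin, setting aside any pancreatic group and genes that rise and fall with it. Next she should find known ionocyte-restricted markers, which may sit a hundred or more places down. She should spread her fifteen probes over the remaining candidates to that depth and hybridize intact larvae, expecting perhaps only a few to prove specific.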